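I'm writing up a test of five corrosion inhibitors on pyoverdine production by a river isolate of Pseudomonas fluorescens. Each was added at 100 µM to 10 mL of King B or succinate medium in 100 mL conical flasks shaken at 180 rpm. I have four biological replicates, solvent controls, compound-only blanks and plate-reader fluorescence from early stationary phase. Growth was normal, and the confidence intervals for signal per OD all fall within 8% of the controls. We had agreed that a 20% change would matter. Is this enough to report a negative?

Yes, you can write it up. A flat pyoverdine result needs a second look when the bacteria were grown in microplate wells, where poor aeration may suppress the controls and conceal inhibition. The remedy is to grow them in shaken flasks at one-tenth fill, and your 10 mL cultures in 100 mL flasks already meet that condition. Measuring the samples in a plate reader afterward does not change how much pigment the cells made.

Finish with the ordinary analysis. Subtract the appropriate blank from each fluorescence reading and divide by that culture's OD. For each compound and medium, divide the treated mean by the solvent-control mean, and tabulate this ratio with its confidence interval, using biological replicates as the independent units. Show your limits of 0.80 and 1.20 so that readers can see every interval falls inside them.

Then state that none of the five compounds substantially changed production by this isolate at 100 µM. Give the media, temperature, flask size, fill volume, shaking speed and sampling phase. That claim requires no further cultures.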